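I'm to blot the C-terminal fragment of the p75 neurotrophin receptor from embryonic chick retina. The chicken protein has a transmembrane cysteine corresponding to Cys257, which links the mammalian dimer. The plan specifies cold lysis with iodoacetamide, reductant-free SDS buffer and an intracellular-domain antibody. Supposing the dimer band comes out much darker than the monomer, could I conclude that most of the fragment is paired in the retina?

I would be protecting one bond by leaving every bond of its kind intact, then counting only what forms a band. Such gentle preparation may leave protein in large clumps that spread along the lane. Whichever form is caught there looks scarcer than it is.

Mammalian p75 fragment can behave this way without reductant, giving a heavy smear and little monomer, probably through aggregation. For chick I have only a suspicion, but my dominant dimer might simply reflect missing monomer.

The mammalian remedy is 1% β-mercaptoethanol instead of none or the usual 5%, which clears the smear and keeps the Cys257 link. That figure comes from one laboratory, and I can't assume it transfers. I'll inspect a whole reductant-free lane first, and keep the buffer if the lane is clean. If it smears, I'll run one lysate at 0%, 1% and 5%, heated identically, with empty lanes between. A suitable dose should lessen the smear and reveal monomer while retaining dimer, and I'll go lower if the dimer vanishes. Even then, I'll use the ratio only to compare identically prepared retinas.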